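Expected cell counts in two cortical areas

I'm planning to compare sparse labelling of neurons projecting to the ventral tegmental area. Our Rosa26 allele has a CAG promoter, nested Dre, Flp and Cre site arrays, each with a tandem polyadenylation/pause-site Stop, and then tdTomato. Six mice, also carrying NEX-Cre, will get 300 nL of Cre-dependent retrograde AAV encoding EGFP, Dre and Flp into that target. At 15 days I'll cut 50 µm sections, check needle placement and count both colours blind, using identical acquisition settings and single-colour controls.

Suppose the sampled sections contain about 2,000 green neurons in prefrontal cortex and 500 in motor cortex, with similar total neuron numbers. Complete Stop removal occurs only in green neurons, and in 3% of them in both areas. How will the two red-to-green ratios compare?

Making tdTomato requires removal of all the Stops, so the red count should follow the number of green neurons that complete recombination. In prefrontal cortex, 3% of 2,000 gives about 60 red neurons, and in motor cortex, 3% of 500 gives about 15.

Could transcripts splice around the Stops and add red cells without recombination? That would inflate the motor ratio more, because a similar background would be divided by fewer green cells. However, it would need an efficient splice that escapes every remaining tandem polyadenylation block and leaves tdTomato translatable. Nothing here suggests one, and trace leakage would give a faint, widespread signal, unlike the bright filled neurons produced by CAG after Stop removal. It should not change your counts.

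Sampling will add scatter of roughly 8 cells in prefrontal cortex and 4 in motor cortex, making the motor estimate proportionally noisier. Prefrontal cortex should have about four times as many red neurons, but **the two red-to-green ratios should be the same, about 0.03, or one red neuron per 33 green.**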